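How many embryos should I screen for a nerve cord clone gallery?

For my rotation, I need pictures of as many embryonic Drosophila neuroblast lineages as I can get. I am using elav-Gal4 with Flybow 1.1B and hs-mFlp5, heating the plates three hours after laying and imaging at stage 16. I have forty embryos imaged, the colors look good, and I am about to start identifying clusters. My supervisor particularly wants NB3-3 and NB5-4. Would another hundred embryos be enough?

Change the timing before you scale up. Both neuroblasts delaminate late, and recombination seems to occur after delamination rather than in the neuroectoderm, so your early shock will rarely catch them.

Keep your stage 5–8 embryos for early lineages. Shock a separate batch once at stage 11, about 6–7 hours after laying at 25°C. The mechanism is only inferred, so score the batches separately to see whether your targets appear. Also, switching often follows the first division, so don't reject an NB1-1 clone just because its first-born aCC and pCC are unlabeled.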